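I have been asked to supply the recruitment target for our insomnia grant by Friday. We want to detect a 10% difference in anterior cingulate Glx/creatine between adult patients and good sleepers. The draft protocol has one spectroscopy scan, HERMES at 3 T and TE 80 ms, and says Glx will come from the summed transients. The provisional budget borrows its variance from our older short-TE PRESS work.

The between-subject coefficient of variation (CV, or SD/mean) of Glx depends on which spectrum is fitted. Cautious planning values for the adult cingulate are about 8% for PRESS, 15% for the GABA difference spectrum and 25% for the sum, even though summing keeps every transient and subtracts nothing. Our borrowed variance would leave us badly underpowered.

For 80% power at two-sided α = 0.05, I need about 16 × (CV/d)² people per group. With d = 10, that means 11, 36 or 100, respectively.

Could I convert HERMES values into PRESS units? A multiplier changes neither CV nor rank, and neither HERMES estimate dependably reproduces the PRESS ranking.

I will therefore budget for same-voxel PRESS as the primary outcome. If scanner time forbids it, Glx becomes exploratory, with the difference spectrum prespecified and the sum as a sensitivity analysis. Sum estimates can follow linewidth, so I will adjust for that too.

Experience differs between labs. Before committing to a number, I will calculate CVs and linewidth correlations from our own cingulate scans.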